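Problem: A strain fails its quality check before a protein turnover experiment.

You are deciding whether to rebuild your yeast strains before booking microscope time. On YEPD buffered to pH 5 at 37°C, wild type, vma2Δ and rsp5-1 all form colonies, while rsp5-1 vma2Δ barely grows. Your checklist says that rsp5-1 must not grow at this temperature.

The usual response is to assume reversion and rebuild, but a correct strain would fail this check again. The pH 5 medium suppresses rsp5-1 at 37°C, leaving very poor growth to appear in the vma double mutant.

Spot rsp5-1 and wild type on buffered and unbuffered YEPD at 25°C and 37°C. If the mutant fails only on the warm unbuffered plate, keep the strains and book the microscope. If it grows everywhere, check its identity and the incubator. Evidence for suppression is qualitative, so do not demand wild-type colony size.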